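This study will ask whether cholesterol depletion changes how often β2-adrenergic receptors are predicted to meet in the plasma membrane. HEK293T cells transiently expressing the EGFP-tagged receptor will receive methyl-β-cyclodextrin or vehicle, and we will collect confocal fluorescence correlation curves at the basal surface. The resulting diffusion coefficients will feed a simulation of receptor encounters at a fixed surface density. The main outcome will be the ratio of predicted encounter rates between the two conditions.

The simulation needs the mobility of surface receptors alone. In these cells, the tagged receptor gives a membrane decay near 100 ms and another near 1 ms, which arises from intracellular diffusion even when free EGFP is undetectable. Modeling the latter as blinking would misdescribe the curve and could carry an error into every encounter rate.

**Calibration.** We will determine the lateral focal radius w and axial-to-lateral ratio s for each pinhole used, and hold them fixed during analysis.

**Model.** Both conditions will be fitted with slow 2D and fast 3D diffusion under a common photophysics factor:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

Besides the two diffusion times, the parameters are the apparent particle number N, dark fraction T, dark-state relaxation time τT (about 5 µs), offset G∞ and fast share f. Because f depends on focal position, it will be free for each recording.

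**Fit quality.** We will require flat weighted residuals. Adjusted R² will not guide model choice, since it barely separates this model from one with additional blinking.

**Assignment.** In a few cells per condition, we will enlarge the pinhole from 50 to 100 µm at the same excitation power, expecting both diffusion times to increase. Only an unchanged fast time alongside a longer slow time will lead us to substitute blinking. We will then displace the focus toward the cytoplasm, expecting f to rise from approximately 0.2 to 0.4 with stable diffusion coefficients.

**Reporting.** A component that meets both criteria will be listed as fast intracellular diffusion. Whether its amplitude tracks an internal receptor pool is unproven, so we will not use f to adjust surface density or infer internalization.

**Outcome.** We will calculate D = w²/(4τslow) for each cell, enter only those coefficients into the simulation, and report the treated-to-vehicle ratio of encounter rates with its uncertainty across independent transfections.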